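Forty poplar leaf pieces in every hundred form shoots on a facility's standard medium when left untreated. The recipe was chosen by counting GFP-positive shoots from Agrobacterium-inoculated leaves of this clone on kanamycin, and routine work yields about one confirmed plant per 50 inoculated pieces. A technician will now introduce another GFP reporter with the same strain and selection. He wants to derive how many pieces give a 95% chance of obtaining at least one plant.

The usual approach is to keep the standard medium and scale up, which can fail when that medium was judged only on untreated tissue. To see why, write the chance that an explant yields a plant as p = t × s × r. Here t is the chance of lasting transformation, s is the chance that transformed tissue then forms a shoot under selection, and r is the chance that this shoot becomes a confirmed plant.

Untreated leaves do not measure s. It can be near zero despite good ordinary regeneration, which would call for screening auxin types and doses under selection.

This recipe, however, was chosen on inoculated leaves under kanamycin, and routine recovery already includes all three factors. The technician should keep it and use p = 0.02.

For n independent explants, the chance of no plant is (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), or approximately 3/p. He should therefore inoculate about 150 pieces, spread across infection batches and at least four plates, and confirm the plants as usual.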